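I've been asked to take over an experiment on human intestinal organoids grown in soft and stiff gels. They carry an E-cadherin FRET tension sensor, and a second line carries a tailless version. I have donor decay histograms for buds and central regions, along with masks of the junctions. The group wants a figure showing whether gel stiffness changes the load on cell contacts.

A tailless construct is a different protein from its sensor, so its lifetime need not equal that of the unloaded sensor. For cadherins I expect the usual order, with tailless reading shorter. Still, a little evidence from nuclear envelope sensors in mouse embryos shows that it can flip, and blind subtraction would hide that assumption.

I need clean lifetimes first. Autofluorescence may differ between gels and masquerade as a change in load. I'll fit each complete field with two exponentials and the instrument response, dropping the second if unsupported. Where there is a fast component, I'll freeze its lifetime for the junction fits and keep only the slower value.

Then I'll ask whether tailless actually reaches the junctions, whether it holds steady across regions and gels, and whether its mean falls below the sensor's. I'll request a donor-only line, which ought to exceed both. Rho-kinase inhibition should move the sensor towards tailless relative to vehicle, and I'll test stretch as well.

If all that holds, tailless is a usable baseline. My figure will compare the intact sensor between gels across independent cultures, without claiming piconewtons.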